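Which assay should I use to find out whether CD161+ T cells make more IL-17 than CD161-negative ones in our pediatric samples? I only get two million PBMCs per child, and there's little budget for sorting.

Use intracellular cytokine staining by flow cytometry. It measures CD161 and IL-17A in the same cell, so you need no sorting, and two million PBMCs should be enough. Stain CD161 after permeabilization: PMA/ionomycin can lower surface CD161, apparently by internalization, so surface staining can misclassify IL-17 producers as CD161-negative.

1. Rest thawed cells overnight, if frozen. Allocate about 1.5 million to stimulation and the remainder to an unstimulated control.
2. Stimulate for four to five hours with PMA at 25 to 50 ng/mL, ionomycin at 1 µg/mL and brefeldin A at 5 µg/mL.
3. Stain with a fixable viability dye, then CD8, CD45RO, Vα7.2 and TCRγδ. Fix, permeabilize, and stain CD161, CD3, CD4 and IL-17A, since PMA drives CD4 internalization too. CD161 clone DX12 works after Foxp3 buffers, but validate other combinations. Give CD161 and IL-17A bright dyes.
4. Acquire the whole tube, because IL-17 producers are often below 1% of children's CD4 cells.
5. Compare the percentage of IL-17A+ cells between subsets with a paired test across children.

Make the comparison within memory CD4 cells, analyzing MAIT and γδ cells separately. Otherwise, children's abundant naive cells will dilute the CD161-negative group and exaggerate the difference.

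Practice on adult blood first, comparing surface and post-permeabilization CD161 staining in stimulated and unstimulated cells, since recovery may be incomplete and differ between subsets. If CD161 frequency still shifts substantially with stimulation, separate the fractions beforehand with magnetic beads and use IL-17 ELISpot, or ELISA if the amount secreted matters most, though separation will cost you cells and purity.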